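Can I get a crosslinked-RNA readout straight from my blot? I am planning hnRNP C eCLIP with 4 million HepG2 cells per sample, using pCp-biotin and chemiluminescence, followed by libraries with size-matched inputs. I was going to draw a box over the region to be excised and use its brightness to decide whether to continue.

That brightness comes from whatever labelled RNA remains on the nitrocellulose after transfer, and on some products HepG2 immunoprecipitates leave signal without UV, typically a tenth of the crosslinked amount.

Process 4 million unirradiated cells alongside, using half labelling reactions for both samples, and measure the same box on the same membrane. If the control tops roughly a fifth of the crosslinked lane, a guideline only, compare libraries with ones from a lower-background product. This background rarely changes input-normalized enrichments much, so continue if the control is dim beside a clear smear.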